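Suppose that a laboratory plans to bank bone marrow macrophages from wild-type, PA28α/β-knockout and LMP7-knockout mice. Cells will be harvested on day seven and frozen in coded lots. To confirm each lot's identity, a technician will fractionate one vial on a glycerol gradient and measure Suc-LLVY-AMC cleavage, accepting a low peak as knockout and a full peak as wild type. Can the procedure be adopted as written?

Begin by comparing what is measured with what is claimed. The measurement is a reaction rate, whereas the claim concerns which proteins are present. A protein may drive a reaction in isolation yet be dispensable in a cell extract, where related components do the same job.

PA28 strongly stimulates purified cores, but on limited evidence its removal changes the macrophage peak only slightly. One untested explanation is that 19S-capped particles produce most of the signal. LMP7 cleaves the substrate, but so does β5, which replaces it and leaves core numbers similar. The net effect cannot be deduced: lower, unchanged and higher cleavage have all been reported in different preparations, and the cause of the conflict is unknown. The technician could therefore reject a sound knockout lot, or release a mislabelled one as wild type.

The procedure needs revision, because cleavage does not reliably reveal either knockout. Every lot should be blotted for both PA28β and LMP7, with an equal amount of known wild-type lysate alongside. A knockout lot passes when the expected band is absent and the other is present. As experience varies among laboratories, this one should also run verified cells of all three genotypes through its own gradients, and specify activity ranges only where the genotypes separate beyond replicate scatter.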